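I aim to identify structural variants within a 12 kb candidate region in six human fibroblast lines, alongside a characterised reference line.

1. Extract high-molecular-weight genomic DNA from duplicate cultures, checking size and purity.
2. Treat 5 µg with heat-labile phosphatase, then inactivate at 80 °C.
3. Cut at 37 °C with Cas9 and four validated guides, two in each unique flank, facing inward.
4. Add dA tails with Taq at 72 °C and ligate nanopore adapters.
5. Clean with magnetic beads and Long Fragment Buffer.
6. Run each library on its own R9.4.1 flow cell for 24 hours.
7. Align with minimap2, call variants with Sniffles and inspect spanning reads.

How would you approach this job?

Cas9 enrichment works by making freshly cut ends the main substrates for adapter ligation, so the order of the reactions matters. Here, existing ends are dephosphorylated first, and the phosphatase is inactivated before Cas9 exposes new phosphates. Brief heating at 80 °C should leave most long genomic DNA double-stranded in reaction buffer, and Taq then supplies the overhang needed for ligation.

Cas9 can remain bound to the PAM-distal side of a cut, favouring ligation on the other side. Inward-facing guides exploit this to direct reads into the target. Two validated guides in each unique flank also reduce the chance that a polymorphism at one site causes an allele to drop out. Since none cuts within the region, spanning molecules are preserved.

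A large deletion removing both sites in one flank could reduce recovery of that allele, although reads from the other flank could still cross its breakpoint. An event removing both flanks would be missed, but that lies beyond the stated aim of finding variants within the region. Long Fragment Buffer depletes fragments below roughly 3 kb, so it should retain the target unless a deletion removes most of the interval between the cuts. Nothing stated suggests such an extreme allele.

The higher error rate of R9.4.1 matters mainly for small variants and homopolymers, and much less for structural changes. Using 5 µg of checked DNA and a whole flow cell per library should give ample coverage, even with mostly off-target reads. Minimap2 and Sniffles suit these data, while inspecting spanning reads helps resolve awkward calls. The characterised reference and duplicate cultures provide checks on systematic and culture-specific artefacts.

The job should go ahead as planned. Confidence is fairly high that it will detect structural variants contained within the region, and none of the remaining risks warrants changing the protocol.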